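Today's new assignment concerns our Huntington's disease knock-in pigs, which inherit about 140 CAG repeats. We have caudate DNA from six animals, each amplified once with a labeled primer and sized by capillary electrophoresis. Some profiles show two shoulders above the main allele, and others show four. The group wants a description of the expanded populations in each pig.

Before calling a shoulder a population, I need to see it survive fresh amplification. Plenty of DNA went in, but sampling noise depends on how much gets copied. The coefficient of variation is roughly 1/√(Nef), for N copies, amplifying fraction e and peak share f. If only 1% of 10,000 copies amplified, a 10% shoulder would fluctuate by about a third. That explanation is unproven, and the limited evidence comes from mice, so I need a pig pilot.

I will start with eight separate PCRs on each of two samples. Every pig then gets at least three to five reactions, or (s/d)² if that is larger, where s is the pilot standard deviation and d is my target standard error.

I will scale the traces to equal area, fit Gaussians until about 98% is explained, and match components within a window much narrower than their spacing. For each shoulder, I will report mean position, height and area, with standard deviations and a detection count. Where few recur, I will give only that pig's averaged distribution and expanded fraction.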